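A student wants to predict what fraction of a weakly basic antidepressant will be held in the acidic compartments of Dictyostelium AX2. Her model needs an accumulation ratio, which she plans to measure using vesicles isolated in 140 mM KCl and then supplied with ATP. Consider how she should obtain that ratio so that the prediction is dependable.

**What could bias the prediction?** Isolation above roughly 25 mM monovalent ions makes these vesicles clump and lose acidity. They trap less drug, so her model would underestimate sequestration.

**Will ATP correct this?** She cannot assume so, since recovery after salt exposure is unproven.

**What should she do?** She should isolate rapidly in cold, low-salt HEPES/Tris with 210 mM sucrose, which yields mildly acidic vesicles. Findings vary across labs, so she should compare pH and clumping with a parallel KCl preparation, and take her ratio from the sucrose preparation unless KCl performs equally well.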